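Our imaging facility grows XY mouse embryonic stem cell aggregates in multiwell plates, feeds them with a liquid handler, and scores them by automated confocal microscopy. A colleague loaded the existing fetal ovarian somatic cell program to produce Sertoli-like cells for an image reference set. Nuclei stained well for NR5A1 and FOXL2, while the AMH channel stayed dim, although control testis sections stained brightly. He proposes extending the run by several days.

Add the WNT inhibitor IWR1 to the day 4 reservoir so that each well receives a final 20 μM. The program makes ovarian-like cells even from XY lines, and running it longer leaves that cause untouched. Final BMP4 should stay at 20 ng/mL and FGF9 at 2 ng/mL, ideally with 10% KnockOut Serum Replacement. There is no need to withdraw BMP4, whatever its ovarian role in embryos, since Sertoli-like cells form alongside it. He should image around day 8, looking for more AMH and less FOXL2 than in inhibitor-free wells.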